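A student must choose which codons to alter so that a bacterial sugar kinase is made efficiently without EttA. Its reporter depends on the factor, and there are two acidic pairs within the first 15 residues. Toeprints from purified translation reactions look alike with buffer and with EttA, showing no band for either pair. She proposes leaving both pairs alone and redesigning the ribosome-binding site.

**What would that decision overlook?** Either pair could still be the obstacle. Ribosomes probably fall off at such sites, leaving no toeprint.

**What should she run first?** She should compare buffer, active EttA and ATPase-deficient EttA-EQ2 on native and pair-neutralised templates, starting at 5 µM protein. EQ2 traps some ribosomes at initiation but can capture others at the motif.

**Which pair should she alter?** She should pick one whose neutralisation abolishes an internal EQ2 band, then confirm it with reporter point mutations, because evidence for trapping is limited.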